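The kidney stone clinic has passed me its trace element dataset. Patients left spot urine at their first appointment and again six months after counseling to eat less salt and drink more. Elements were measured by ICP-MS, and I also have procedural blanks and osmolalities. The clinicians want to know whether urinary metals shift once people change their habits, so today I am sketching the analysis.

Patients who followed the advice will have weaker urine at follow-up. My reflex is to divide by osmolality, but metal leaching from a tube doesn't dilute when someone drinks. Halve the denominator and that fixed background looks like doubled exposure. Creatinine correction has the same weakness, so agreement wouldn't reassure me.

So each element has to qualify first. I'll compare the most dilute specimens with the blanks and count unquantifiable results per visit. Widespread failure at follow-up removes that element from the comparison. A handful of low measurements can stay, flagged, while nondetects get censored, with no constant substituted.

Next comes log raw concentration versus log osmolality, both pooled and by visit, in case a real change masks the relationship. A gradient around one supports dividing. A tight horizontal band means I note the reason and examine that element uncorrected. Lacking a validated boundary, I'll consider each gradient's error alongside instrument precision.

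For qualifying elements I'll compare log(concentration/osmolality) within patients, revisiting increases that match the first-to-second osmolality ratio. Without timed collections, I can't verify excreted amounts.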